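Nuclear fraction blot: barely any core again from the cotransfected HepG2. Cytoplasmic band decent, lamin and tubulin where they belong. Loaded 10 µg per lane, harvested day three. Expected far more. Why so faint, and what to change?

My best bet is that little core is nuclear, since wild-type core in HepG2 is often mostly cytoplasmic by day three. If the second plasmid is polymerase, an excess may also hold core there. Leakage during fractionation comes next, as lamin stays put even when soluble proteins escape. Poor extraction is less likely, given the lamin band.

Staining a parallel coverslip is the quickest check. If nuclei are dim, the blot is right, and I'll load 30 to 40 µg and try day two, before core builds up and favours cytoplasmic capsids. I'll also keep any polymerase plasmid below a fifth of the core plasmid's mass, a Huh7 guide that needs checking here against core alone. If nuclei are bright, I'll cut lysis to a few minutes in 0.1% NP-40 on ice, wash once without detergent, and boil and sonicate the whole pellet in SDS buffer.

I'll also run input, wash and fractions as cell equivalents to trace losses. If core stays faint, I'll quantify by imaging.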